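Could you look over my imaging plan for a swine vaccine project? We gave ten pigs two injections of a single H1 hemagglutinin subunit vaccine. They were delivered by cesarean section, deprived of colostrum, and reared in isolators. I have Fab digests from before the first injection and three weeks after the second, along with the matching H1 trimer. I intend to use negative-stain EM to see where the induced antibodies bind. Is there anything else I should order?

The standard approach is to map on the vaccine antigen alone, which can miss antibodies recalled from an older strain because their Fabs may detach during purification. That requires earlier exposure, and your isolator-reared pigs had none, so order nothing more.

Incubate about 500 µg of each digest with 10 µg of your trimer for 16–20 hours at room temperature. Run size exclusion, stain promptly with matched delays, and classify 100,000–400,000 particles per sample. Report the sites that appear after vaccination as induced, and the remainder as undetected.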